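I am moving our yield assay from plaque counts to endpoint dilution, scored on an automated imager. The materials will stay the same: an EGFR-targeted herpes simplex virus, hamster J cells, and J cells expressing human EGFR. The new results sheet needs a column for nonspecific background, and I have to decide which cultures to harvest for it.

Untreated parental cultures will not do, however I titrate them. They support a little replication of this virus, probably through hamster EGFR, and cetuximab brings it down to background. I will harvest six conditions, with each line receiving cetuximab, a matching dose of isotype antibody, or neither. Any parental yield removed by cetuximab but spared by the isotype counts as specific and stays out of the background column. I will keep the untreated pair for calculating how much human EGFR raises yield.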